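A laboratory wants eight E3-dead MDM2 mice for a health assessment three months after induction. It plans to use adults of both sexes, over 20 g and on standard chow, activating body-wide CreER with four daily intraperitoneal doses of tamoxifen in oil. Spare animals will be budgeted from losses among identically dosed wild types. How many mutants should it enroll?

The calculation borrows a loss rate from normal animals and applies it to stress-sensitive ones. Wherever injury takes both a susceptibility and a trigger, subjects lacking the susceptibility make the trigger look safe.

Here the susceptibility is accumulating p53, and the trigger is probably abdominal oil. Mutants alone can suffer gut injury severe enough to require euthanasia, so the cohort could be lost and three-month survival wrongly judged impossible. Extra animals would not cure this.

Settle the route before the number. Subcutaneous delivery of the same doses can be tolerated with comparable switching, although long-term evidence is sparse. Obtain approval and pilot it at 3 mg on day 1 and 2 mg on days 2–4, weighing daily and confirming recombination by PCR. Then divide eight by a cautious estimate of the fraction of mutants surviving that regimen, and add spares for the hernias that treated males can develop around day 60.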